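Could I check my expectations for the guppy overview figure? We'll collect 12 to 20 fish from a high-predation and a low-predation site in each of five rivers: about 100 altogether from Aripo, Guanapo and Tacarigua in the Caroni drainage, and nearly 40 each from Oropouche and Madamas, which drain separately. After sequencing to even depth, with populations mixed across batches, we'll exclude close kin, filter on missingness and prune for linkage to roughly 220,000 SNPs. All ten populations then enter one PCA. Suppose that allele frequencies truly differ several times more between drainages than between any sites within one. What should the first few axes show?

The signal starts as allele frequency differences among sites and passes through sampling, genotyping and filtering. Even depth and mixed batches keep technical variation from tracking geography, while removing kin prevents family axes. Linkage pruning discards redundant markers and limits the influence of long haplotypes, but 220,000 SNPs retain ample genome-wide divergence.

At the PCA step, each contrast is weighted by both its squared genetic distance and the number of fish involved. Caroni supplies more than half the sample, so its internal structure could be promoted. As a rough check, let the three drainages be equally separated by squared distance D. Caroni against the other two then carries about 33D in summed squares, and Oropouche against Madamas about 20D. A contrast between two Caroni rivers, with about 33 fish each, carries about 17 times their own squared distance. That distance would need to approach D to compete. Even at a third of D, it contributes only about 6D. Unequal sampling should therefore affect the orientation and spacing of the plot without displacing the drainage signal.

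The first two axes should show three clear drainage clusters. PC1 will probably separate Caroni from the others and PC2 Oropouche from Madamas, although the exact arrangement depends on the true divergences. PC3 and later axes should explain distinctly less variance and resolve Caroni rivers and individual sites, especially strongly drifted low-predation populations. High- and low-predation fish should group with their own drainage, with no leading axis separating predation regimes across rivers.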